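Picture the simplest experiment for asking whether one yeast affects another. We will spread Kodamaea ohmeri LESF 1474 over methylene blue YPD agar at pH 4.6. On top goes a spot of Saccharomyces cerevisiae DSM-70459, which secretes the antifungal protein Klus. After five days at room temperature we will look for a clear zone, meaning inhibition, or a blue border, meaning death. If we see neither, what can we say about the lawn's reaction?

We can say only that we saw no inhibition or death. Leave those plates to incubate, because this very pair develops a late white halo enriched in elongated cells, without clearing, blue staining or detectable loss of viability. Throw them out on day five and you miss the response.

So give white rings their own score. The waiting time isn't settled, so begin by looking every second day for two weeks.

Once you see a ring, ask three questions. Has shape changed? Count elongated and normal cells from the ring and distant lawn in a counting chamber, across replicate plates. A larger elongated share rules out mere heavy growth. Have cells died? Adjust both samples to 1,000 cells/mL, plate 100 µL on YPD, and compare colonies after three days. Does the ring need the satellite RNA encoding Klus? Cure the producer on YPD with 5.0 µM cycloheximide, confirm loss of the RNA and of killing on a sensitive lawn, and spot it beside its parent. In this pair, curing abolishes the halo, so report it as satellite-dependent.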